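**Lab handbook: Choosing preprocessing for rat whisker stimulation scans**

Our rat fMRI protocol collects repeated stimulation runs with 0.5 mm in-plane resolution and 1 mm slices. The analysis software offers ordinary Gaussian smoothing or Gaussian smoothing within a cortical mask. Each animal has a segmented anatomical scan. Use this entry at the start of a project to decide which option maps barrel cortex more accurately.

Most people would set both options to one FWHM and keep the higher Dice score. However, masking removes neighbors, particularly when slices approach cortical thickness, so the masked option can win just by averaging less.

1. Reserve separate runs for the reference. Sharing unsmoothed runs with it rewards keeping their noise.
2. Score unsmoothed data and several widths of each option. Without that baseline, a smaller loss looks like a gain.
3. Feed repeated unit-variance white noise images through each animal's pipeline and calculate N = 1/output variance per cortical voxel. This counts the voxels effectively averaged. Include resampling, because interpolation also smooths.
4. Narrow the ordinary Gaussian until median N matches the masked version. This step matters most, because it separates anatomy from smoothing strength. Confirm with real residual variance, as white noise only approximates ours.
5. Graph Dice, correlation and absolute error against N. Credit the mask only for an advantage at matched N, since a common curve needs no anatomical explanation.
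6. Record between-run reliability and the gray matter share of activation separately, because neither establishes accuracy.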